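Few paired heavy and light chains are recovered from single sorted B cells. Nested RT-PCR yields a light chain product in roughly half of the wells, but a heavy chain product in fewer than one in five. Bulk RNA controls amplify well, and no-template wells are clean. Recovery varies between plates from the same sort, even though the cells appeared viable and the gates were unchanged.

The likeliest problem is loss or degradation of RNA between sorting and reverse transcription. Variation between plates points to deposition or handling, and heavy chains usually drop out first because their transcripts are less abundant. Bulk RNA hides this by supplying excess template.

Work through the causes in this order:

1. Protect the RNA. Sort into chilled lysis buffer with fresh RNase inhibitor, then immediately seal, spin and freeze each plate on dry ice. Store at minus 80 and thaw only once.
2. Check deposition. Use single-cell mode and recheck alignment between plates. Sorting droplets containing HRP into TMB shows whether they reach the liquid.
3. Improve heavy chain amplification. Confirm that reverse primers cover the sorted isotypes, and try leader primers, since somatic mutation disrupts framework priming. Amplify each chain separately, using 2 to 4 µL of cDNA and 40 to 50 cycles per round.

To separate these quickly, run one plate containing single cells, ten-cell wells and control RNA diluted to about 10 pg. Failure of the diluted RNA implicates RT or PCR sensitivity. If it works but cells fail, suspect deposition, lysis or handling. Also compare existing results with sort order, since a decline suggests drift or delay.

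If recovery stays poor, switch to template-switching RT with cDNA preamplification, or droplet-based paired sequencing if you have thousands of cells.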